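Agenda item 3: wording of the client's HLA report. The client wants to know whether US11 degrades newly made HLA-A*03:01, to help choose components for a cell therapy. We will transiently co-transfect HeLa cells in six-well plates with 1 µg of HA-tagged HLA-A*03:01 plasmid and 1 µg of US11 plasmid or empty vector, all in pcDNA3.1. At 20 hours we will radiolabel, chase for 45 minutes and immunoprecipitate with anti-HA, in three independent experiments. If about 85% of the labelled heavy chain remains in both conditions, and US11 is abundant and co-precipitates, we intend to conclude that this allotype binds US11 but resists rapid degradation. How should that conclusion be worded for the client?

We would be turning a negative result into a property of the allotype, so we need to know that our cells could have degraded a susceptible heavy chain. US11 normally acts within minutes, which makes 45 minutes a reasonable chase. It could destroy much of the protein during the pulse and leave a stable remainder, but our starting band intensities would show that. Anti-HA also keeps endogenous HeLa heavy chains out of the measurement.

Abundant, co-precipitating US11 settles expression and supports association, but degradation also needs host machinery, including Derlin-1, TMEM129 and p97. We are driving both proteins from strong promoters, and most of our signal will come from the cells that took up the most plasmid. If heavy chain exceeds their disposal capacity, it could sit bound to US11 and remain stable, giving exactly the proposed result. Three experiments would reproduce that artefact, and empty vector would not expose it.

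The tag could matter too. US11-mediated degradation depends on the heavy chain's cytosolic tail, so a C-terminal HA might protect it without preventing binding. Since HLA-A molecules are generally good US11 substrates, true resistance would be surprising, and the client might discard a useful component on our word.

Every well receives the same full microgram of HLA plasmid, so all three experiments examine a single, heavy substrate load. What change would make resistance and overload behave differently? A resistant chain should persist however little we make, whereas a susceptible one should start disappearing once supply falls within the cells' capacity. Another allotype expressed just as strongly might simply persist too, leaving the client without an answer.

We therefore need less heavy chain per cell. Diluting the plasmid may help, but can leave the most heavily transfected cells overloaded, so replacing CMV is the better route. SFFV U3 is a weaker promoter that tends to work in HeLa, although that choice comes from limited experimental evidence rather than deduction. Recloning also lets us ensure that HA sits at the N-terminus, clear of the tail.

We should write: "US11 associated with HLA-A*03:01. Whether it degrades this allotype remains undetermined, because excessive HLA expression may have masked degradation." We should repeat the chase using the weaker promoter before advising on components, with identically tagged HLA-A*02:01 at that lower level as a positive control.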